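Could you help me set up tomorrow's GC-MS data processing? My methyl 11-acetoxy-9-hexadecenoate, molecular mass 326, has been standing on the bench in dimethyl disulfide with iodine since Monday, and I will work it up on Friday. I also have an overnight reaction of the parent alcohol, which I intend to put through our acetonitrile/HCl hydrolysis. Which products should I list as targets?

Normally you would add 94 and target 420, but that assumes simple addition, and your allylic acetate will mostly undergo substitution. Make 314 your first target. It represents two isomeric mono(methylthio) alkenes, with sulfur at either end of the allylic unit, recognizable by m/z 157 and 243 respectively. List the tris(methylthio) products at 408 second, since four days brings them to only about a quarter of the mixture. Your alcohol should chiefly form the regular bis(methylthio) adduct, so inject some before hydrolysis. Acid destroys that adduct, after which thioethers dominate there too.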